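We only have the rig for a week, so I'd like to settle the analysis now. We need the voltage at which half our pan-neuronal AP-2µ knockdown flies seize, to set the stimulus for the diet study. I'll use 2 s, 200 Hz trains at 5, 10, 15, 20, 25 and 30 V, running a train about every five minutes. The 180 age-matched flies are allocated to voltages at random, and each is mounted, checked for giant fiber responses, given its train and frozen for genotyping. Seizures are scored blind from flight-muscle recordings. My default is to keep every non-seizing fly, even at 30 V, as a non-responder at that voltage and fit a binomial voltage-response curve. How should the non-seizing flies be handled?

The target is the voltage at which a fly has a 50% probability of seizing. Each fly receives one train at a randomly assigned voltage, so the data are independent yes-or-no outcomes, about 30 per voltage. A fly that does not seize at 30 V needs no assigned threshold, because it simply contributes to the denominator there. Dropping it would inflate the seizure probability and bias the midpoint downward.

The five-minute spacing could matter if a previous train left a fly refractory. Here, however, successive trains go to different flies, so there is no carryover. At that pace, 180 flies take about 15 hours, which fits within the week.

A non-response could also reflect a failed preparation, particularly when the knockdown may impair synaptic transmission. The giant fiber check addresses this by establishing, before the train, that stimulation reaches the nervous system and that the pathway to the recorded muscle works. Blind scoring protects borderline calls, and random allocation prevents drift in the rig from systematically tracking voltage.

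The remaining risk is that the tested range misses the midpoint. If fewer than half seize even at 30 V, the result would be that the midpoint was not reached within the range, and excluding non-seizers would only manufacture one. If the range does bracket it, 30 flies give a standard error of about nine percentage points near 50%, and the fit gains further precision from neighboring voltages. Neither case calls for different handling of the flies.

The default analysis is therefore appropriate. Keep every non-seizing fly as a non-responder at its assigned voltage, including 30 V, fit the binomial curve, and use its 50% point to set the stimulus for the diet study.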